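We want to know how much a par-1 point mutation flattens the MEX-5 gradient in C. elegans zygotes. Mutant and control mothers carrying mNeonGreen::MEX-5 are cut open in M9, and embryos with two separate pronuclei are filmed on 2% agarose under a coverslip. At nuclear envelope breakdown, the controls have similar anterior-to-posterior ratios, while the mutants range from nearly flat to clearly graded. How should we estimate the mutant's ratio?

Accept only zygotes whose maternal pronucleus was already migrating, or that were further along, when the coverslip landed. This follows from how a ratio arises: it reflects both genotype and conditions during polarization. Pronuclei appear while polarity is still being established, so your criterion admits embryos compressed during that process. Controls generally tolerate this, but weak mutants may not, so identical mounting cannot cancel it. Let every genotype polarize in the uterus, and never mature embryos on the pad. Evidence comes from one allele, so compare early and late mounts for yours.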